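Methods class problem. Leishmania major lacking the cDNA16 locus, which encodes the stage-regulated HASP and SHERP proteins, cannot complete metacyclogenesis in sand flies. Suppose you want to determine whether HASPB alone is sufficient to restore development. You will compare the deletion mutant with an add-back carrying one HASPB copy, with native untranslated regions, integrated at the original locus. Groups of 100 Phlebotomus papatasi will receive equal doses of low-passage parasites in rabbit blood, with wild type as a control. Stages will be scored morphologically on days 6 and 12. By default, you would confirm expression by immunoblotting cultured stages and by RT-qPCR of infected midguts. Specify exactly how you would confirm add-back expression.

The expression check matters most if the add-back fails to rescue, since that result shows insufficiency only if HASPB protein was present in parasites inside the fly. Single-copy integration avoids episome loss and gross overexpression. Low passage and the wild-type control address loss of infectivity and unsuitable flies.

Native untranslated regions at the original locus make normal regulation plausible, but the gene has been removed from its surrounding tandem array. Leishmania transcribes polycistronically and controls expression largely through RNA processing, stability and translation, in response to cues that culture only partly reproduces. An immunoblot of cultured stages therefore shows that the construct can make protein in culture. Midgut RT-qPCR shows that its RNA is present in the fly. Both could be positive while midgut parasites make little HASPB, so protein must be measured there.

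A pooled midgut immunoblot would confound expression with parasite load and stage composition. Immunofluorescence allows signal and morphology to be scored in the same cell. This matters because HASPB normally rises late in development, so its absence could be either the cause or the consequence of arrest.

The culture immunoblot should thus serve to qualify the clone, with anti-HASPB immunofluorescence of midgut parasites as the deciding test. On days 6 and 12, part of the material from about ten infected guts per line is fixed, permeabilized and stained, with a DNA counterstain. Wild type and deletion mutant are processed alongside as positive and negative controls, using identical imaging settings, and intensity is compared between matching stages with the fly as the replicate.

Rescue with detectable protein supports sufficiency. Failure despite approximately wild-type protein levels argues against it. If protein is undetectable in the fly, the risk of an expression failure leaves sufficiency unresolved, whatever the culture blot and RT-qPCR show.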